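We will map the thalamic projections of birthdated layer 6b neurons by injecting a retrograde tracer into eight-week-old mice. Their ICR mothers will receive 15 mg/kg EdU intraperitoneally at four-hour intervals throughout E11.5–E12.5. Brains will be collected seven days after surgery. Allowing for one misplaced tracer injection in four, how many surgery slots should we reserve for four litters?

This estimate allows for attrition at the last step, but none from the repeated treatment at the first. Dosing often enough to mark every cell can exceed what the subjects tolerate, leaving later stages with nothing to work on.

As written, your slots would stand nearly empty, because this regimen ends in stillbirth or abandonment for almost all pups. It spares about 60% when given one day earlier, and why the stage matters is unknown.

Perinatal survival must decide the injection interval. Change to four injections of 15 mg/kg, at noon on E11.5, 18:00, midnight and 06:00. You should get viable pups and about five times the subplate labeling of a lone pulse. Since the survival rate is uncertain, rear pilot litters and reserve slots from the number actually weaned, allowing four surgeries for every three usable brains.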